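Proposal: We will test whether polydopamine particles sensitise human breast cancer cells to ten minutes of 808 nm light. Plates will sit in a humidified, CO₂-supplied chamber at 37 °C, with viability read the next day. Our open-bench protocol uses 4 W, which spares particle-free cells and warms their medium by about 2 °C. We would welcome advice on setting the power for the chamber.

Review: Drying and pH drift are the usual objections to working outside the incubator, but your humidified, gassed chamber answers both.

My concern is that your only evidence of tolerance comes from a cooler starting point. An added stress can be harmless far from a damage threshold and harmful close to it, and a measurement of the surroundings may understate the stress where it lands. Your cells will begin about 15 °C closer to the injurious range of 41–45 °C, and the illuminated layer may be hotter than the medium. Adding 2 to 37 therefore gives no assurance, and you could credit the particles with killing done by the beam.

In mouse glioma and melanoma cells, this move can lower tolerated power roughly three- to fivefold, probably for those reasons. The evidence is narrow, so for your cells it is a suspicion, but plan on 4 W being harmful until tested.

Please add a particle-free titration at 0, 0.4, 0.8, 1.2, 1.6 and 2 W, in the chamber, with the final plate, volume and exposure. At 24 hours, compare metabolic signal with that of unirradiated wells kept equally warm, count cells, and stain for death. Adopt a power below the first decline that preserves at least 90% viability across three experiments.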